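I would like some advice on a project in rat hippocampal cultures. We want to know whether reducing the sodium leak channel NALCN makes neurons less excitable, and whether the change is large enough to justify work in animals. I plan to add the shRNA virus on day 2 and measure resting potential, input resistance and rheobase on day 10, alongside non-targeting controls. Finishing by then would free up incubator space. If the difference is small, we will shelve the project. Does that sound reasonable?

I would not let day 10 alone decide the project. A knockdown can look modest in a young culture and substantial a week later. This happens with DPP6 in mouse cerebellar granule neurons, where the change in resting conductance is much larger at about two weeks than at 8–10 days. Your non-targeting controls are essential, but they only let you measure the effect on the day you record.

You have a different species, cell type and target, so I can't promise that waiting will matter, or that day 10 will do. A small pilot will tell you more than borrowing the granule cell schedule.

1. Plate enough sister coverslips from one dissection for two rounds of recording. Infect them all on day 2, half with each virus, and feed them identically.

2. At days 8–10, measure your three readouts in about ten control and ten knockdown neurons.

3. At days 14–18, do the same on unused coverslips. Keep the solutions, temperature, current steps and cell acceptance criteria unchanged.

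4. For each readout and age, subtract the control mean from the knockdown mean. Plot the individual cells too, so that you can see the scatter. The main thing to learn is whether the gap is larger in the older cultures.

5. Compare the two sets of controls directly. A shift in their resting potential, input resistance or rheobase means that the baseline was still moving when you first recorded.

If both the gap and the controls look alike at the two ages, go ahead on day 10 and save the incubator space. If the gap grows or the controls shift, make days 14–18 your first choice for the full experiment, and repeat it across independent dissections. Set aside the extra coverslips at your next plating, and hold the decision on animal work until you have seen both ages.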